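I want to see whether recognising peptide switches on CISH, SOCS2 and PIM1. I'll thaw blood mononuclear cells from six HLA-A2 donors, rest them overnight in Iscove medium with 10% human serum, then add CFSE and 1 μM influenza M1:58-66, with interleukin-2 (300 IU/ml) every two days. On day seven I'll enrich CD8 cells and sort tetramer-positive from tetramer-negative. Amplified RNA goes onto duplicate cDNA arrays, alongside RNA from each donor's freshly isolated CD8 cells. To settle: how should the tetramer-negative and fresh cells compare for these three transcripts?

The comparison depends on what the tetramer-negative cells experience besides failing to recognise peptide. Unlike the fresh cells, they will have been thawed, kept in serum for a week, fed IL-2 and sorted.

Culture and sorting can shift expression in themselves, but a short, cold sort mainly risks stress and immediate-early transcripts. It is unlikely to produce a large, coordinated rise in these particular three.

IL-2 is a much bigger concern, because CISH, SOCS2 and PIM1 are all direct STAT5 targets. Your 300 IU/ml is roughly 1 nM, enough to substantially occupy the intermediate-affinity beta-gamma receptor, which needs no CD25. Many resting CD8 cells, especially memory cells, carry that receptor and will respond without antigen. Replenishing every two days keeps renewing the signal, so the tetramer-negative cells are not an unstimulated baseline for these genes.

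Nor will the IL-2 effect simply cancel between the two sorted fractions. Peptide recognition induces CD25, which makes the specific cells more sensitive to the same dose. Higher expression in them could therefore reflect stronger IL-2 signalling, while a small difference could mean that both fractions are already induced. By day seven, the early response to peptide will also have largely passed.

I would expect all three transcripts to be higher in tetramer-negative cells than in fresh cells, plausibly severalfold as a rough estimate, and mainly because of IL-2. Add cultures with and without IL-2 but no peptide, processed and sorted identically, to confirm this. To test recognition itself, wash and rest the expanded cells without IL-2, then give peptide or an irrelevant control for roughly two to six hours and measure the transcripts in the specific cells. Include an arm with IL-2 signalling blocked, since they can make their own.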